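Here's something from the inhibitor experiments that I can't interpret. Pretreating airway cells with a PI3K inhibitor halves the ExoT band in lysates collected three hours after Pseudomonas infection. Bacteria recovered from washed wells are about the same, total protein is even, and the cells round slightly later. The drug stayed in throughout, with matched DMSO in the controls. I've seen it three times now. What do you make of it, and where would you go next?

I'd first check whether the drug reduces bacterial uptake. Pseudomonas entry depends on PI3K, and internalized bacteria can contain and secrete effector, so the band could fall while your counts, which pool internal and external bacteria, stay level. Reduced surface injection would also fit the delayed rounding. The drug could also be reducing ExoT production. Faster turnover in the host is less likely.

On matched slides, including a time before rounding, stain external bacteria, then permeabilize and stain all bacteria in another color. If internal bacteria per cell fall with the band, suspect uptake, though injection could differ too.

If uptake is negligible or unchanged, compare continuous treatment with washout just before infection, sampling at one, two and three hours. Use wortmannin for the washout, since it binds irreversibly, and confirm that phospho-Akt stays down. Blot digitonin-soluble and pellet fractions for ExoT, GAPDH and bacterial RpoA, including a popB mutant for background.

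Less soluble ExoT after washout points to the host, and a gap that only opens late suggests turnover. Alongside, test your drug on EGTA-induced bacteria alone to check production and secretion.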